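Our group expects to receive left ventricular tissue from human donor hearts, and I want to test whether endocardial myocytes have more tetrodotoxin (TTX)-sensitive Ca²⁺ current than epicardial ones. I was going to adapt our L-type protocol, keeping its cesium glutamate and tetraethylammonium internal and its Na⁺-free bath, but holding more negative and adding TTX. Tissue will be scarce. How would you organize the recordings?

Replace the cesium in your pipettes with N-methyl-D-glucamine (NMDG⁺), and record both layers with identical solutions.

Once you hold negative enough to make Na⁺ channels available, Cs⁺ has a way out of the cell. TTX shuts off that outflow together with the Ca²⁺ inflow, so subtracting gives you only their balance. Human left ventricle does show this outward current. Its endocardium still gives inward current at the more negative steps, but you could underestimate it, and an apparently empty epicardium would prove nothing. In mouse apex, Cs⁺ conceals the whole inward current. Recovery with impermeant NMDG⁺ has been shown there at room temperature, and you would be carrying that remedy over to human cells.

1. Prepare an internal of 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, at pH 7.3 with HCl/Tris base. Avoid K⁺, which leaves by the same route.
2. Check that your bath has no Cs⁺ or K⁺ either, as they could add inward current. A suitable mix is 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl/Tris base.
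3. Clamp at −100 mV and pulse to levels from −90 through −25 mV.
4. Wash in 10 µM TTX, pulse again and subtract. Compare the layers after scaling by capacitance.

Keeping cesium would require testing both internals in each layer, from one isolation and in one bath. It passes only if the inward currents match with no outward component. Outward TTX-sensitive current, or distinctly more inward current with NMDG⁺, rules it out. That wouldn't tell you the cause, particularly as glutamate and tetraethylammonium are removed too. Blank records with both would settle nothing, and you would need to verify your setup on mouse septal myocytes.

With so little tissue, I would save those cells and use NMDG⁺ from the first heart onward.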